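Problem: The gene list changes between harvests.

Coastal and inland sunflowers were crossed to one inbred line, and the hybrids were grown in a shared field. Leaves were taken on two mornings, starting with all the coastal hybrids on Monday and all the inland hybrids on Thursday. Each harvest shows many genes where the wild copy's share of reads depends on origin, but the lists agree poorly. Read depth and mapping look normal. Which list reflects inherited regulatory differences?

Harvest again, alternating coastal and inland plants, and treat both existing lists as confounded. Alleles can react unequally as the morning brightens and warms, so ninety minutes may shift more ratios than origin does. Neither harvest separates those effects.

Record time, order, team and position. With precision weights, regress each gene's log2(wild/inbred) on origin, block, team and a cubic of order within team. Evidence on the size of this drift is limited, so count your own order-responsive genes and compare origin effects with and without the order terms.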